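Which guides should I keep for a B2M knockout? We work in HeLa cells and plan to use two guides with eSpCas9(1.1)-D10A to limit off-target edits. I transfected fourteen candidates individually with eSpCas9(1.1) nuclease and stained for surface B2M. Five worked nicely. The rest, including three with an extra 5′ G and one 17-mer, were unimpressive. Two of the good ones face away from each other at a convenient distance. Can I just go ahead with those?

Include that pair, but keep all fourteen guides in play and compare pairs using the nickase. A guide that cuts badly with a high-specificity nuclease can work well with the matching D10A, even if its spacer is extended or truncated. Your best pair could contain one of the nine you were about to discard. The reason is unsettled: D10A uses only the HNH domain, so poor RuvC cutting may be irrelevant, and a good partner may also compensate.

1. Settle on the enzyme. Yours is a sensible choice, with good activity and mismatch discrimination.
2. Write down every opposite-strand, PAM-out pair up to roughly 100 bp apart. Apply no filter for nuclease activity or spacer length, and find several partners per guide where you can.
3. Transfect the pairs with the nickase in three independent replicates. Add a non-targeting control and each guide alone with nickase, at constant total DNA. Lone nicks should yield little knockout, so those wells cannot rank guides.
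4. Measure transfection around day 3 and B2M loss around day 10. For each well, calculate (B2M-negative fraction − background) / transfected fraction.
5. Rank the pairs, treating differences within replicate variation as ties. Discard a guide only if every pair containing it is clearly beaten.
6. Repeat the leaders and sequence amplicons covering both nicks. Expect mainly deletions, which may bridge close nicks or cluster at one of two distant ones. Choose the best reproducible pair, with predicted off-targets as the tiebreaker.

If everything is weak, try ordinary D10A or Sniper-Cas9-D10A before redesigning. Sniper is less specific than your enzyme but more tolerant of truncated guides.

The evidence for rescue is limited to plasmid transfections at a few targets, so don't count on two inactive guides working together. Also check whether your extra Gs match the genome. Rescue is supported for a fully matched extension, and your own pairs will have to show whether a mismatched one works.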